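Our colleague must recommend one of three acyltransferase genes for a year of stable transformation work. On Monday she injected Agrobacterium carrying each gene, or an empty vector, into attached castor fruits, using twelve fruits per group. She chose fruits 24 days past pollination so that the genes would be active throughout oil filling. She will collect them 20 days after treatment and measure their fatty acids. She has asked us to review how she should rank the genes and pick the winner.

The ranking needs living seeds, and this batch is unlikely to supply them. Castor seeds injected at 20–30 days almost all abort within the following 20 days, possibly because the endosperm is still dividing. A healthy appearance during the first week offers little reassurance, since losses continue afterward.

She should start a replacement batch timed for about 40 days after pollination. Oil is then being made fastest, and a useful share of seeds can withstand treatment. Waiting until day 50 would save more fruits but leave the genes little oil to influence.

1. She should reserve untreated fruits with known pollination dates and dissect a few near day 40. The endosperm should be well defined, gaining oil and not yet drying.
2. The timing rests on limited evidence and can shift with cultivar and temperature. If staging is doubtful, she should try days 35, 40 and 45, follow each for 20 days, and adopt the earliest that leaves enough expressing seeds.
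3. She should expect to lose 50–60% even with careful handling. Fruits to inject equal fruits needed divided by (survival fraction × expressing fraction). Twelve usable fruits require 30 per group at 40% survival, or 60 if only half the survivors express.
4. She should grow the bacteria to an optical density of 0.2, pellet them and resuspend them in the same volume of MS medium containing 30 g/L sucrose and 100 µM acetosyringone.
5. She should guide a 0.33 mm needle through the attached fruit into the endosperm, give the seed a second hole as a vent, and deliver about 300 µL.
6. She should log abortions, harvest after 20 days and verify expression.

She can then rank the genes by the desired fatty acid change relative to empty-vector fruits injected at the same age, showing uncertainty and survival beside each estimate. Previously stored oil will dilute the effects, and an apparent winner with unusually heavy losses deserves a repeat before it receives a year of work.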